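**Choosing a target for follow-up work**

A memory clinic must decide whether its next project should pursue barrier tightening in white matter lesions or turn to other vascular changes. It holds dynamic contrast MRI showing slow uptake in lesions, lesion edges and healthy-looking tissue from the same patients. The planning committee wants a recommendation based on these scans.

A Patlak slope combines wall permeability with vessel surface, so it cannot identify the target alone. Give the committee regional plasma volume (vp, the intercept) and contrasts, with confidence intervals, from two repeated-measures models: slope on region, and slope on region plus vp. Check vp locally, as reports for lesions and edges point both ways. A persisting excess tentatively favours barrier work. Its disappearance does not justify abandoning that work, because scarcer, wider vessels store more plasma per unit surface, letting adjustment hide leakier walls. Obtain a separate surface estimate before rejecting the target.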